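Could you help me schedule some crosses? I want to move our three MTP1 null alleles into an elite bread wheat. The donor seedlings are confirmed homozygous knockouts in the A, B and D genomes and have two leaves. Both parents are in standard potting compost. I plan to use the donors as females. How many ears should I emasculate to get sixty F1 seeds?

Repot the donors first, or expect no seed from any number of ears. In these knockouts, ordinary compost zinc poisons both carpels and anthers, so reversing the cross also fails. Even soil with half the zinc prevents selfing.

Rinse their roots completely clean now and plant into equal volumes of sand and perlite. Supply otherwise complete nutrients with 0.005 µM ZnSO₄ three times weekly until ripe. This rescue has had little testing, so confirm that iodine turns their pollen black, then use seed set on your first crosses to decide ear numbers.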